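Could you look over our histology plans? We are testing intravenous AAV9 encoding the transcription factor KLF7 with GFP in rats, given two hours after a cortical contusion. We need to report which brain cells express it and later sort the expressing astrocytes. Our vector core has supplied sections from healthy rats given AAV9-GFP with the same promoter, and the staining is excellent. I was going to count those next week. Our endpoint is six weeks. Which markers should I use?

The animals you count matter more than the markers. Those sections lack both the contusion and KLF7. An intravenous vector meets the endothelium first, and injury and cargo can each change that tissue and the eventual pattern of expression. A cell type that is prominent with GFP alone may hardly appear with a therapy. The evidence is narrow and comes from PHP.eB in mice, so you will have to measure whether your rats show any shift.

1. Give KLF7-GFP itself to contused rats, intravenously, at two hours and at the treatment dose. This group supplies your answer. Add contused and healthy GFP-only groups to separate cargo effects from injury effects. If KLF7 might change cell identity, keep it in the vector and add independent lineage tracing.
2. Take brains around days 3 and 7 and at six weeks, since early vascular or astrocytic expression may be gone by the endpoint.
3. Stain GFP and KLF7 with CD31 for endothelium, NeuN for neurons, GFAP for astrocytes, Iba1 for microglia and macrophages, and Olig2 for oligodendroglia. Ly6A staining is useful with PHP.eB in mice, but AAV9 does not depend on that receptor.
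4. Score the lesion core, its border and the opposite hemisphere separately. Give densities as well as percentages, because a smaller lesion changes what you sample.
5. Calculate rats per pool as astrocytes required ÷ (GFP-positive cells recovered per rat × astrocyte fraction). Use each vector's own values and confirm them by cytometry. If labeled astrocytes are rare, consider sorting astrocytes regardless of GFP.
6. Test apparently negative populations for vector-derived KLF7 RNA and vector genomes. Fluorescence alone cannot tell altered entry from silencing, weak expression or cell loss.

When you analyze the sorted material, compare like cell types. Total green pools from the two vectors could differ simply because they contain different cells.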